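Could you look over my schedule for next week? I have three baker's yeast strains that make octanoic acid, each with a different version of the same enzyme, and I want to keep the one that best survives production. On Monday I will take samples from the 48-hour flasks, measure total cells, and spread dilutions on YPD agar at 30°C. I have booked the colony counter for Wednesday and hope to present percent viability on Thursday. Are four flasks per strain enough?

Counting everything on Wednesday is customary, but it mixes survival with recovery speed. Product-injured cells can take days longer to form colonies, so your slowest strain might look worst while surviving best. Four flasks are reasonable, but all share that bias.

Keep the plates from drying and mark new colonies daily. Finish when every strain has gone two consecutive days without additions, then divide final CFU/mL by total cells/mL. Allow at least five days and postpone the presentation. That timing rests on limited bacterial evidence, so let your yeast counts set the endpoint.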